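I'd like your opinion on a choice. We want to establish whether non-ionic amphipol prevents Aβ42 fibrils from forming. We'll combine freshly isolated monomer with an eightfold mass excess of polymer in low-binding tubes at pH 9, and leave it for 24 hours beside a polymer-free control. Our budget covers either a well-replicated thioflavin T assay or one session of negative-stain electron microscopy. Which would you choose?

One of your options measures through a binding site, and your groups differ by a substance that could occupy it. In that arrangement, the treated group can read low simply because the probe is excluded. Blots of the lipid carrier ApoE illustrate the danger. Sialic acid sugars weaken one antibody's signal, perhaps by covering its site, and so imitate a drop in secretion.

For you, amphipol would be the sugar and thioflavin T the antibody. You would risk announcing prevention in a tube full of fibrils, with every replicate agreeing.

Book the microscope. Under your conditions, monomer forms abundant fibrils although fluorescence rises only slightly, possibly because polymer blocks the dye's grooves. The amphipol does keep Aβ42 fibril-free when it traps oligomers previously formed in detergent, but the dye gives nearly the same answer for both preparations.

At 24 hours, dilute each sample to about 15 μM, adsorb for one minute on glow-discharged carbon grids, and stain with 0.75% uranyl formate. Include polymer alone, whose roughly 5 nm particles can be mistaken for oligomers. Then compare fibril abundance across several fields, treating the comparison as qualitative.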